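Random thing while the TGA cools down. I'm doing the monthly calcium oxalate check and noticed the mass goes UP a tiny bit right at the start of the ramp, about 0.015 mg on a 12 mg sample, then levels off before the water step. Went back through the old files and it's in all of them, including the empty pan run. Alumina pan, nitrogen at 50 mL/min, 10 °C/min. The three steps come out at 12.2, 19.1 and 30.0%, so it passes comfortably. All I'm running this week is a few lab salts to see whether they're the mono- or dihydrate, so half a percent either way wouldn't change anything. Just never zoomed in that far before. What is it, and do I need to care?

That's buoyancy, with a little convection as the furnace gets going, and you don't need to care. The nitrogen becomes less dense as it warms and supports the pan and holder less, so the apparent mass rises. Seeing it with the empty pan confirms that it's an instrument effect.

Your 0.015 mg is about 0.13% of the sample, well inside your half percent and far below the several percent that typically separates a monohydrate from a dihydrate. Run your salts as usual.

If you ever need to measure losses of a few tenths of a percent, subtract an empty pan run made with the same ramp and gas flow.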